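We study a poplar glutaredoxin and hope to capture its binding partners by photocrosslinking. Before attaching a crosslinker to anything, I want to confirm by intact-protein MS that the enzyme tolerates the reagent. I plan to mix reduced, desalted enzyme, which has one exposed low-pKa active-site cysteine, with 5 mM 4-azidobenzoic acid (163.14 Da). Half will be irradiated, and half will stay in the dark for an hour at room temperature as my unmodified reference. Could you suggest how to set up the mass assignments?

Your dark tube pairs a reactive thiolate with millimolar aryl azide, so it may not stay unmodified. Thiols can attack such azides without light, copper or alkyne, giving a sulfenamide and nitrogen. The protein evidence comes from a peroxiredoxin and an azidocoumarin, so treat this as a possibility to test.

1. Use vehicle-treated, reduced enzyme as the zero reference.
2. Search the dark sample for parent, for sulfenamide at 163.14 − 28.01 = +135.13 Da, and for sulfur loss at −32.06 Da. Extend deconvolution below the parent, and distinguish dehydroalanine at −34.08 Da.
3. Repeat with thiol-blocked enzyme. Both products should disappear if they depend on the cysteine.
4. Lower the source energy. A falling −32 Da peak with a rising adduct suggests fragmentation, in which case the adduct alone undercounts the reaction.
5. Sample a dark time course at 5 mM to measure the extent.

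Photochemical insertion also adds the azide mass minus nitrogen. You therefore cannot credit a +135 Da peak to irradiation until you have measured it in the dark sample.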